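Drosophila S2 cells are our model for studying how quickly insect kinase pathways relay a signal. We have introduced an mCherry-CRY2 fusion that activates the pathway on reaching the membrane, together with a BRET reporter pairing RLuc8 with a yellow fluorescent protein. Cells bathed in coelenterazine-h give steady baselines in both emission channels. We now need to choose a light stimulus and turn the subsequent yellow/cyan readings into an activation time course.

Let C and Y be the emissions that the sensor's true state would produce, giving R = Y/C. Suppose the stimulus itself removes fractions c and y. The detector then sees

R(observed) = Y(1 − y)/[C(1 − c)] = R × (1 − y)/(1 − c).

The extra factor cancels only when c = y. Light near 440 nm, the natural choice for CRY2, can suppress RLuc8/coelenterazine-h emission with c greater than y for up to about two minutes. Hypothetically, c = 0.15 and y = 0.05 would give a false 12% activation.

Real signaling also lowers cyan and starts at the same moment, so one trace cannot reliably separate the terms. We therefore make c and y negligible by moving off CRY2's peak.

Apply one 100 ms pulse of narrowband 490 nm light, initially around 55 µW/cm². Focus using mCherry, and keep the smallest dose that reliably produces membrane recruitment.

Finally, pulse substrate-loaded reporter cells lacking CRY2. Their true R is constant, so a flat trace shows that the factor equals one. Do this before trusting S2 data, since the approach rests on HeLa cells.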